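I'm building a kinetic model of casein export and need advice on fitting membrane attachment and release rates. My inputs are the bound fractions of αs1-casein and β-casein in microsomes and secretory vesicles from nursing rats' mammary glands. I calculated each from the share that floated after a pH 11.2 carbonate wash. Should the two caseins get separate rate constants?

Your "bound" fractions come from casein-packed organelles, where carbonate leaves luminal protein that can float with membranes. Remeasure before fitting. Extract fresh aliquots for 30 minutes at 4°C with protease inhibitors and 0.1% saponin in micelle-dissociating buffer: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. Then pellet, wash and float the membranes. The evidence is qualitative, so confirm that soluble protein disulfide isomerase leaves while calnexin floats. Some αs1-casein should remain, but β-casein may have no measurable bound pool to fit.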